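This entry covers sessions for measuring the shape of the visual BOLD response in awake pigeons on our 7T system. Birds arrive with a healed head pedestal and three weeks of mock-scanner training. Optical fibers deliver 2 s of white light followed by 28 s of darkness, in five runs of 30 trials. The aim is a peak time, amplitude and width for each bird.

1. Remove water the evening before, as ethically approved. Trained birds otherwise tend to sleep, and rejecting those trials can gut a session.
2. Clamp the pedestal, keeping the lower jaw free. Rigid fixation makes motion from drinking negligible.
3. Position the cup at the beak tip, connect the fill and drain pumps, and confirm drinking.
4. Present 0.2 ml for 1 s within every light, unconditionally, to sustain interest. The benefit has not been quantified, so compare early and late runs.
5. Record a piezoelectric jaw sensor minus a reference sensor, which cancels scanner interference. A quiet trace suggests sleep or satiety.
6. Acquire single-shot fast spin-echo images (TR 2 s, effective TE 42 ms), which tolerate skull air spaces. Saturate and mask the eyes, whose movements cause artifacts.
7. Define the entopallium from run one and measure the detrended, baseline-normalized average from the others. Primary visual tissue limits reward contributions, although the curve still reflects both light and water.
8. Restore free water immediately afterward so that the bird can rehydrate.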